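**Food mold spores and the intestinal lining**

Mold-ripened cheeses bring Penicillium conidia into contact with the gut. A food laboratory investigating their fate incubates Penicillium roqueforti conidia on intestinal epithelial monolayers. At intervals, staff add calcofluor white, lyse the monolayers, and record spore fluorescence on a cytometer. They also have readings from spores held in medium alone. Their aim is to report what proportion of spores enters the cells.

A quick report equating dim spores with swallowed spores could describe extensive uptake where there is hardly any. Dimness indicates shelter from the dye only if exposed spores in the same well stain brightly. Aspergillus conidia on airway epithelium can stain weakly while remaining outside, possibly because stalled germination leaves less stainable wall. Spores kept in medium never experience that influence, so neither matched timing nor a correction based on them removes the error.

The evidence for this effect is narrow, and it may not extend to Penicillium on intestinal cells. Establish where the spores lie before interpreting their brightness.

1. Stain the whole spore suspension before adding it. Calcofluor is acceptable because it now serves only to find spores. Use the same serum conditions throughout, since serum can reduce staining.
2. At each sampling time, including a very early one, wash and fix the monolayers. Apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to mark host membranes.
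3. Record confocal z-stacks over the full height of the cells. In a single plane, a spore resting on top can appear enclosed.
4. Inspect orthogonal views, and call a spore internal only if it lies entirely within the cell boundary.
5. Classify 100–200 cell-associated spores per well, in three wells from each of three independent experiments.
6. Report 100 × internal / (internal + surface-bound). Because washing removes loose spores, this percentage does not describe the original dose.
7. Process macrophages alongside to confirm that the procedure detects uptake.

The laboratory can return to cytometry if it yields separate populations, visibly external spores in coculture stain brightly, and the results match parallel stacks, including at a time with negligible uptake. Any uptake inhibitor should first be tested on spores alone with a metabolic dye such as FUN-1, since it may affect the fungus directly.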